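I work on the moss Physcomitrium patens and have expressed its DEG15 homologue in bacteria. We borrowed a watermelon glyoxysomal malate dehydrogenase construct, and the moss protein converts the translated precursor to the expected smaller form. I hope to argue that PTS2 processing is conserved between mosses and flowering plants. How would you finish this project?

That smaller form appears readily because the precursor has an exceptionally protease-sensitive junction. Enzymes unrelated to DEG15 can generate it, so your result shows proteolysis without yet showing conserved function.

Base the argument on labelled thiolase and glyoxysomal citrate synthase precursors. Add 10 µL of fresh moss enzyme to 10 µL of each, with either 2 mM calcium plus calmodulin or 2.5 mM EDTA/EGTA. Sample after three hours and overnight at 30°C. Claim specific processing only when both give clean products matching mature markers, with none in buffer or inactive-enzyme reactions.

Soluble DEG15 from bacteria can fail this test even with both additives, so a negative would not show that moss lacks the function. In that case, target the moss protein to peroxisomes in an Arabidopsis deg15 knockout, confirm that it accumulates, and blot for mature thiolase and malate dehydrogenase. The latter is informative inside plants.

These reaction conditions are unproven, and their transfer to moss is uncertain. Try to check them with DEG15 dimer isolated from plants.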